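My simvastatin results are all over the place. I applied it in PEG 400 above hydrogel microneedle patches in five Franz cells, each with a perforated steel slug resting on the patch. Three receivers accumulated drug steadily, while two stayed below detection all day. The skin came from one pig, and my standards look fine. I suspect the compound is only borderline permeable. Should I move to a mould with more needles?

Keep your mould for now, since crowded needles may penetrate less deeply without delivering more. All-or-nothing results suggest that two patches worked loose under the slugs. Once out of the skin they have no water source, and unswollen hydrogel transports essentially nothing. If you kept them, look for unswollen tips and an imprint on the skin.

For the repeat, capture each patch under a stiff perforated plate held by the Franz clamp. First secure the skin to the underside of a spacer ring, starting at 0.5 mm so that the gel can expand. Seat the patch for 30 seconds against dental wax. Bridge the ring with the plate, position the donor and tighten the entire assembly onto the receiver. Your solution, about 1 mL, goes in last, before sealing.

Maintain sink conditions, sample by 15 minutes and include patch-free controls. Judge permeability once you have confirmed that the needles finished swollen and embedded. Failure rates for this fixture are not established, so trial the spacer depth and inspect every cell.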